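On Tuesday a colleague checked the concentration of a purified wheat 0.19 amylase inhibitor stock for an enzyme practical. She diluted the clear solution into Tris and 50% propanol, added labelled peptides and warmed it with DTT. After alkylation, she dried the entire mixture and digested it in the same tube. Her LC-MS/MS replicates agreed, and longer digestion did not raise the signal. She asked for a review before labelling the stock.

The preparation is sound, and she can calculate the concentration normally.

Warm propanol with DTT deserves attention when it is used to extract wheat flour and is followed by acetone precipitation. That sequence can collect nearly all the bulk protein while delivering less total amylase/trypsin inhibitor than room-temperature ammonium bicarbonate. Recovery suffers most for 0.19, 0.53 and WASI, and CM types gain nothing appreciable. Experience is not uniform between laboratories, so anyone starting from flour should try the two side by side.

Here the protein was already purified and dissolved, and all of it stayed in one tube. There was no flour residue to retain it and no supernatant to discard. Propanol simply served as the reduction solvent, as it also does after bicarbonate extraction. Her extended digestion provides the usual check that peptide release had levelled off.

She should convert the light-to-heavy peak ratios to nanomoles using her calibration, multiply by the subunit mass in kDa, and divide by the microlitres of stock taken. This gives mg/mL, and the replicate mean can go on the label.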